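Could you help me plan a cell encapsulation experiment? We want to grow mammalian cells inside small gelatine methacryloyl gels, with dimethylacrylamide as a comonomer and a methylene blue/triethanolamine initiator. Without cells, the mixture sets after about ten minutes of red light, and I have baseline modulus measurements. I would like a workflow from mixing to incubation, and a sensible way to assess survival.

Build the workflow around keeping cells at about 4 °C until the dimethylacrylamide has been washed away. A brief cure can leave the majority unreacted, and cold cells tolerate it much better, probably because they absorb it more slowly. Rushing gels into warm medium warms the cells before the monomer leaves.

1. Limit the comonomer to about 2%. Dissolve the polymer warm, and cool it as far as pipetting permits before adding newly harvested cells.
2. Cast into chilled moulds and cure at 4 °C. Recalibrate the exposure beforehand so that a blank withstands an hour at 37 °C.
3. Still at 4 °C, give one or two ten-minute washes, allowing 3 mL of medium per 50 µL gel.
4. Renew the medium before incubating.
5. Hold the cooling period constant and remeasure the modulus, because prechilling can raise it.

Score survival and spreading immediately, the next day and after a week. Protection has little evidence beyond one fibroblast line, so test your cells' cold tolerance and include a room-temperature control.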